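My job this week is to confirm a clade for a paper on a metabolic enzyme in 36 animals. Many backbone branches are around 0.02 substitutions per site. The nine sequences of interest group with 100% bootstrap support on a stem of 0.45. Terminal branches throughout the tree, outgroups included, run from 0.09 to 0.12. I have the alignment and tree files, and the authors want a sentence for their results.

When would I distrust support like this? The worrying case is a group on a tiny stem, with faster lineages around it. The fast ones attract each other, and the slow ones end up together because they still carry ancestral residues. Then I would have to rank divergence independently of the tree, remove the fastest sequences in rounds, and see whether slowness predicted membership.

Here the stem is 0.45, roughly four times any terminal branch. These nine share a large amount of change that separates them from everything else. Their terminals also match those elsewhere, so they are no slow remainder. The short backbone branches concern other nodes. The ordinary checks will do.

First, I'll inspect the alignment and confirm that the sequences are orthologs, since a misaligned block or a paralog could give me a misleading stem. I'll also look at whether the supporting columns are spread along the protein.

Second, I'll compare each sequence's amino acid composition with the mean by chi-square and note any failures.

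Third, I'll select a substitution model with rate variation among sites, rerun the likelihood search with bootstrapping, and try one other reasonable model.

Fourth, I'll vary the sampling. There are no extreme branches to drop, so I'll leave out any composition failures, swap outgroups, and omit a few members of the group in turn.

Fifth, provided the group holds, I'll write that the nine sequences form a strongly supported clade in this enzyme's tree, giving the support, stem length and models used. I'll keep that claim separate from the question of its sister group, which depends on the short backbone branches. Nothing here calls for rounds of random-sequence placement, so I can start on the alignment now.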